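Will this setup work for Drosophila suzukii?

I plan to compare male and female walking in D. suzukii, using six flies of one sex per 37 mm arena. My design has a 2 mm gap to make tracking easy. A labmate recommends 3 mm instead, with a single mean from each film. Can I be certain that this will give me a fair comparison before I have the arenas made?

Yes for the averaging: it largely tolerates identity swaps regardless of species. The height is a sensible starting choice, but it carries no guarantee for D. suzukii.

The established effect concerns young, mated w1118 D. melanogaster, six of one sex in a 37 mm arena. With 2 mm rather than 3 mm overhead, they take less direct paths and spend longer moving in the middle. Females' locomotion changes about one and a half times as much as males', allowing for normal variation. Thus an animal's ability to walk under a lid does not show that the lid is harmless.

Here is what I would do.

1. Build with 3 mm of internal clearance for both sexes.
2. Keep each arena to one sex, genotype and treatment.
3. Score the outermost 3 mm and the centre separately, since a combined score can obscure changes in male spacing and central movement.
4. Average each metric over the flies and count one observation per film. You forfeit individual results and should spot-check anything involving who meets whom.

If your equipment forces you below 3 mm, film each sex at both that height and 3 mm in three independent runs. Match the other conditions and calibrate the scale for each height. Hand-correct a few films per height to check for tracking errors. Then compare straightness, central moving time and your main metric in raw units, including the female-minus-male gap.

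A change in behaviour or in the gap means you should use 3 mm, though it will not tell you why the change occurs. Wide confidence intervals call for more films. Intervals that exclude important changes let you keep the lower lid, even though both heights might affect the flies. Since your arenas are not yet made, order them at 3 mm.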